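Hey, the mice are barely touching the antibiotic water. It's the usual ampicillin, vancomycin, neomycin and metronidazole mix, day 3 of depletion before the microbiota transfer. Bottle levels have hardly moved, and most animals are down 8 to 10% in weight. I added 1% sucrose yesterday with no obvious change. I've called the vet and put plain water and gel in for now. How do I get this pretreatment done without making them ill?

Metronidazole is the likely culprit, since it's bitter enough that sucrose often fails. Keep them on plain water and gel, add wet chow, and weigh daily. Ask the vet today about fluids and stopping limits.

Once they've regained their weight, restart without it, using ampicillin and neomycin at 1 g/L each and vancomycin at 0.5 g/L for 7 to 14 days, with protocol approval. Weigh the bottles too, expecting roughly 3 to 5 mL per mouse daily. If they still refuse, or you need metronidazole, gavage the antibiotics at vet-agreed doses and leave plain water available.

Count the restart as day one, since they've had little drug. Confirm depletion by anaerobic fecal culture or 16S qPCR, then allow about 48 hours off antibiotics before transfer.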